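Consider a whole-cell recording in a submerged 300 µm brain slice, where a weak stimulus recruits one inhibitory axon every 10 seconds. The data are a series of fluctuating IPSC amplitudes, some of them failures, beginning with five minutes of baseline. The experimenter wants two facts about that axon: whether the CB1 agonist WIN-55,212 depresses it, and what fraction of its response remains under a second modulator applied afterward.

Let A be the baseline mean and s(t) the fractional suppression by WIN. The mean amplitude is then A[1 − s(t)]. If the second drug leaves a fraction m and acts independently, the amplitude becomes A[1 − s(t)]m.

Dividing by A yields m only when s has returned to zero. Renormalizing to the depressed level is unsafe, since s may drift and the drugs may share a pathway. Long applications keep s high because WIN is lipophilic, while an antagonist substitutes another receptor occupant.

Classification, however, requires only that s briefly exceed the noise. We can therefore trade depth of suppression for reversibility, probably because less drug accumulates.

Apply 1 µM WIN for 2 minutes at 10-12 ml/min and 32 °C. Estimate s = 1 − (dip mean/A), including failures, and judge it against equally long baseline windows. Sensitive axons give roughly 0.4, probably below their maximum. Wash without antagonist until s stays within baseline scatter, typically about five minutes, and then measure m.

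These settings are empirical and lightly tested, so verify recovery each time and discard recordings that never recover.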